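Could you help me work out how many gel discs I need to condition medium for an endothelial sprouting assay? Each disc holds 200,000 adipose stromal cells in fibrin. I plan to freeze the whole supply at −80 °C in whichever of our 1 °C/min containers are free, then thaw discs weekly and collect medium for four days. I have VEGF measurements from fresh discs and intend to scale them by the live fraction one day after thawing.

That scaling could leave you short of VEGF, because freeze-injured cells can look alive on day one, yet secrete less, stop dividing and die later. Your containers may also differ around threefold in cooling time.

First, record the temperature inside a medium-filled vial in each loaded container, about four times. Choose one that reliably takes around half an hour from −10 to −40 °C. Freeze pilot discs in it, then compare VEGF, cell totals and death with fresh discs at 24 and 96 hours. Divide the VEGF you need by the measured four-day output per thawed disc.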